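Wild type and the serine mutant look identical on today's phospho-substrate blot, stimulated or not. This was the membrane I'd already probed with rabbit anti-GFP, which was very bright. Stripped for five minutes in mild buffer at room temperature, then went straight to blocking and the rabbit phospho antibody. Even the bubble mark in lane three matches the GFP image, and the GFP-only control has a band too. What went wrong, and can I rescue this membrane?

You're almost certainly seeing the GFP blot again. Five minutes of mild stripping won't remove a bright antibody, and your anti-rabbit secondary detects whatever remains. The matching bubble and the band in the GFP-only control both fit, so this blot says nothing yet about your mutant.

The membrane is worth one rescue attempt, particularly if it's PVDF:

- Strip in 62.5 mM Tris pH 6.8, 2% SDS and 100 mM beta-mercaptoethanol for 30 minutes at 50°C in a fume hood.
- Rinse thoroughly in water, then wash six times for five minutes in TBST, since residual reducing agent damages antibodies.
- Reblock, apply secondary alone and take a long exposure. Any GFP pattern means the strip is incomplete.
- If it's blank, reprobe with the phospho antibody overnight at 4°C in 5% BSA/TBST.

Harsh stripping also removes some protein, so a weak or absent signal would be inconclusive. If you have sample left, run a fresh gel for the figure. Probe for phosphorylation first and GFP second, or use duplicate membranes. Better still, pair a mouse anti-GFP with the rabbit phospho antibody and image both with fluorescent secondaries, which avoids stripping altogether.

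Keep the GFP-only lane as your check. It should have no band at the size of free GFP, while stimulated wild type should give a clear signal.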